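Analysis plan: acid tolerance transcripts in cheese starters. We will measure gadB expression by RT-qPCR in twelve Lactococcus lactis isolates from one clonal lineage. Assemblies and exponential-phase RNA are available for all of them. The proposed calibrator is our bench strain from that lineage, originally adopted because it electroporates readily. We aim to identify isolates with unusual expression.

Before calling any isolate unusual, we will check whether the calibrator is. Easy transformation can signal a missing restriction-modification system, whose methylation may affect transcription despite clonality. In group B Streptococcus, BM110 lacks SagCOH1II, which blocks transformation and raises nanR expression in roughly nine in ten members of its CC17 lineage.

We will compare intact restriction-modification genes across assemblies and look for their motifs upstream of gadB. If carriage differs, we will run carrier and noncarrier controls and compare normalized expression by carriage, with isolates as replicates. We assume no effect on gadB until it is measured.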